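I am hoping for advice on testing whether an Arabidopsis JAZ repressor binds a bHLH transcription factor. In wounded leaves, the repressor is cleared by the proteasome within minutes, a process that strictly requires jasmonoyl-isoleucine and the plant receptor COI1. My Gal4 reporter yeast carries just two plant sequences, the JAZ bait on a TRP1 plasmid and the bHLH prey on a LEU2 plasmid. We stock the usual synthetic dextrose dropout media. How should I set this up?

Your usual media will do. A short-lived partner causes false negatives when it is destroyed inside the yeast on the assay plate, and that is when proteasome inhibition with MG-132 in the agar is useful. Destruction of your repressor depends on a plant hormone and its receptor. Your assay contains neither, so its brief life in wounded leaves is no reason to change the plates.

Confirm expression of both fusions by immunoblot, as you would for any pair. Prepare the bait with your candidate, with a known partner and with empty prey vector, and also pair the candidate with empty bait vector. Starting at an OD600 of 1, spot tenfold dilutions on −Leu/−Trp and on separate −Leu/−Trp/−His and −Leu/−Trp/−Ade plates. Read them after three days at 30°C.

Selective growth beyond both empty-vector controls, with even growth on −Leu/−Trp, indicates an interaction that you can follow up by pull-down. If only the known partner grows under selection, record an ordinary negative for these fusions.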